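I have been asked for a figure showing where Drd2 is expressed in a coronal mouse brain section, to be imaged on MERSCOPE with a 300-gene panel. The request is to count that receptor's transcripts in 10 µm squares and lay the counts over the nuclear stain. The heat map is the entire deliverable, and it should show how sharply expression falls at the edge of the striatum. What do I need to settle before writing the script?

The grid size deserves a moment's thought. With mouse brain panels like this one, 10 µm bins can be a poor input for independent component analysis, because many components end up describing an individual gene when the aim was a cell-type signature. If I were searching for cell types that way, I would begin at 40 µm and shrink the bins only if I needed the detail and the marker sets and clusters held together.

But this figure involves no decomposition. The gene is already chosen, and each square simply displays how many of its transcripts were detected there. There are no components to use up and no multigene signatures to lose. Widening the squares to 40 µm would blur the very border I am supposed to show.

So I can do the job as requested. I will select the Drd2 rows of the transcript table, assign their coordinates to squares, and plot the counts over the stain with a color key and scale bar. The grid stays at 10 µm.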